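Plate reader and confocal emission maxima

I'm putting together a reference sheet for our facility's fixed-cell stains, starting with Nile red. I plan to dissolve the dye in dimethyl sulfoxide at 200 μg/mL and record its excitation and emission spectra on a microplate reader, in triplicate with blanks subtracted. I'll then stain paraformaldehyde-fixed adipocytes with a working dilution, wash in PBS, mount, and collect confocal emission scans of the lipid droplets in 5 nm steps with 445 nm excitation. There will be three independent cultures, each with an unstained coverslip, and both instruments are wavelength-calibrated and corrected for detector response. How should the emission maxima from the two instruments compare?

Calibration ensures that both instruments report the same spectrum for the same sample, so the comparison depends on what surrounds the dye in each.

Dimethyl sulfoxide does more than dissolve Nile red. The dye's excited state is more polar than its ground state, and a polar solvent stabilises it, moving emission to longer wavelengths. In adipocytes, the dye partitions into a nonpolar triglyceride core. This difference would need to exceed only one or two 5 nm steps to matter, and it is typically several times that. Excitation at 445 nm further favours dye in neutral lipid over the redder population in membranes.

The concentration also matters. At 200 μg/mL, about 0.6 mM, the solution absorbs strongly enough to distort the excitation spectrum and reabsorb the blue edge of the emission. Blank subtraction cannot correct this, and it would tend to widen the gap.

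The remaining materials should do less. Paraformaldehyde crosslinks protein and leaves triglyceride largely intact. PBS removes carried-over solvent, and dye left in water fluoresces very weakly, so the buffer contributes little. Glass is effectively inert here, and a polypropylene plate tolerates the solvent well. An aqueous mountant preserves the droplets, whereas a solvent-based one would extract both lipid and dye.

The maxima should therefore differ substantially. Rough expectations are 625 to 640 nm on the plate reader and 570 to 590 nm in the droplets, placing the confocal peak about 40 to 60 nm further to the blue, with neither instrument at fault. The reference sheet should list each maximum with its environment and use the droplet spectrum to set imaging windows. The solvent spectrum should be recorded at a few micromolar, and dilute Nile red in triolein would provide a suitable plate reader comparison for the cells.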